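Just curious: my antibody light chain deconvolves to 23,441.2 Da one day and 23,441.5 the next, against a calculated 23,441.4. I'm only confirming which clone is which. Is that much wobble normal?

Yes, that's normal. Your readings are 0.2 Da below and 0.1 Da above the calculated mass, or about 9 and 4 ppm, which is good agreement for an intact light chain. Small changes in calibration, peak shape and deconvolution settings easily move an average mass by a few tenths of a dalton.

For telling clones apart, I'd accept a match within about 1 Da, provided the other candidates' calculated masses are at least a few daltons away. If two are closer than that, compare their heavy chains or use a peptide map. Otherwise, call it a match and carry on.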